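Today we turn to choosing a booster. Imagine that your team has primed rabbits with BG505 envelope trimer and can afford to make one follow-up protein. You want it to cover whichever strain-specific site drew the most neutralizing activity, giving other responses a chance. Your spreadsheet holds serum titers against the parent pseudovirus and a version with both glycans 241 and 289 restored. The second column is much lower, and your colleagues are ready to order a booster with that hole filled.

Test the 241, 289 and 465 knock-ins one at a time, beside C3/V4 mutants, before you order anything. Your double knock-in contains P291S, which also stops C3/V4 antibodies. It probably lumps two responses together, so you could design around the wrong site.

Include mutants lacking glycan 339, 363 or 392 and those altered at 357–360 or 396. Divide each mutant ID50 by the parent ID50, and look for ratios below one half.

Now read across each rabbit's row. If 241 matters and the C3/V4 changes mostly do not, the hole is plausible, but confirm the footprint, since some fusion-peptide antibodies are blocked too. If 357–360 or 396 matters, you have reached the C3 region, where two epitopes overlap. Needing glycans 339/392 while tolerating 241 points toward C3/V4. Losing activity against T465N while tolerating the other knock-ins points toward C3/465. Be cautious there, because T465N is untested on the guinea pig antibodies that define C3/V4.

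A rabbit may have several responses. Score each, and then choose your booster.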